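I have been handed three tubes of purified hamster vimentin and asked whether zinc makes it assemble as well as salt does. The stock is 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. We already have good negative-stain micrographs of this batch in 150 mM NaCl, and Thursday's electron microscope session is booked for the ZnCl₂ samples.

Grids alone could fool me. Zinc can build huge bundles, yet even fixed samples leave only scarce, irregular material on grids, perhaps because bundles wash away. I should look where they form. I will mix 5 µL of protein with 5 µL of 5 mM ZnCl₂ directly on a slide, add a coverslip, and keep it from drying for 15 minutes. Then I will survey it unwashed by differential interference contrast, repeating with FITC-labelled vimentin to confirm that any fibres contain protein. The NaCl filaments, too thin to resolve optically, still need Thursday's session.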